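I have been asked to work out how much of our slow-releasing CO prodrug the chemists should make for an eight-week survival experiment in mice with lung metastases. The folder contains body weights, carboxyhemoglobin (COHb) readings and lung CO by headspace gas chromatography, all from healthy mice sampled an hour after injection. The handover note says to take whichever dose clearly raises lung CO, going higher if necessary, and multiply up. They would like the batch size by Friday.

The batch size depends on the dose, and this folder cannot give me the dose. Untreated lung already holds roughly 9 pmol/mg of CO, varying by 1 or 2 between mice. A working dose could add a brief trickle that disappears in that scatter. Following the note could commit us to eight weeks of needlessly high dosing.

I will request a pilot batch first and proceed as follows.

1. I will use the healthy mice for tolerability and COHb, remembering that an effective dose can leave COHb under 3%.
2. I will run three weeks in our tumor model, starting with about six mice per group. Each dose gets its matched CO-depleted product as a control, so I can attribute any benefit to CO. I will start around 5 mg/kg three times weekly and include a lower dose, since the minimum is unknown.
3. I will compare split and single weekly dosing concurrently, at equal weekly totals.
4. I will image weekly and fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustered by mouse.
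5. I will commit now to advancing the lowest tolerated dose whose 95% interval for d is entirely negative and whose effect matters. For us, that means about −0.04 per day in natural logs, or better.
6. I will confirm with histology. Nuclear SP1 staining can add support, although it is not validated for choosing doses.

Lung CO stays in the report as description. By 16×(SD/difference)², detecting 1 pmol/mg at an SD of 1.5 needs about 36 mice per group. I would let it guide dosing only after seeing it track response in our model.

The main order will then be dose × body mass × injections per mouse × mice, plus handling losses and matching control material. On Friday I will send the pilot quantity.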